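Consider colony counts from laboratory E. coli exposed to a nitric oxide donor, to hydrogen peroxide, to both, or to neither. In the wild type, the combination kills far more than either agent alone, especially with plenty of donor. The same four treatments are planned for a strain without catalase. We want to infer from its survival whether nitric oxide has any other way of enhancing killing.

Independent effects multiply surviving fractions, so define I = log10[S(both) / (S(donor) × S(H2O2))], which is negative for sensitization.

As rough bookkeeping at donor dose d, write I(d) = P(d) − R(d) − C(d). Here P is protection, whose mechanism is unproven, and R and C are killing added by inhibiting respiration and catalase.

With DEA NONOate, R plateaus near 0.03 mM, while C grows until around 0.6 mM. Thus C sets the wild-type optimum.

Deletion leaves I(d) = P(d) − R(d). Beyond the plateau, more donor raises only P, driving I toward zero or above. A zero at the wild-type optimum can therefore mean P = R, even when R is large.

It follows that R is best seen just above saturation. Start at 0.06 mM donor with 0.5 mM peroxide, and extend to all pairs of 0, 0.06, 0.15 and 0.6 mM donor and 0, 0.25, 0.5 and 0.75 mM peroxide. Call R undetectable only if none sensitizes. These values reflect one background and medium, so locate your own plateau by measuring oxygen consumption.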